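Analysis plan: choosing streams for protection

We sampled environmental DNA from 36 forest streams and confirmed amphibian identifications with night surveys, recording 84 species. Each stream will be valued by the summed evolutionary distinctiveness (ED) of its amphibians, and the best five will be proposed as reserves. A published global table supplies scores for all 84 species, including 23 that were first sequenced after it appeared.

Before summing, we will flag imputed scores. Tree-derived values can hold up despite incomplete sampling, but imputed ones can reorder streams: genus or family means tend to run high, sharing relatives' ED runs low, and hybrids can still err.

We will sample complete dated amphibian trees, constraining unsequenced species to their genus or family. On each, ED is the root-to-tip sum of each branch's length divided by its number of descendant species. Stream totals will use species medians. Because evidence on these biases is mixed, we will check old against new scores by method.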